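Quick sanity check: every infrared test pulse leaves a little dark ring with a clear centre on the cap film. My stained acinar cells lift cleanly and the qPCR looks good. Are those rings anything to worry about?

No, those rings are what you want to see. A dark ring with a clear centre means the infrared pulse has melted the film enough for it to reach down and touch the slide, which is usually called proper wetting. The clear centre is the contact area, and the rim looks dark because the sloping polymer bends light away. With clean lifts and good qPCR, there is no reason to change your settings.

The spot to watch for is a faint, fuzzy one without a crisp ring, which means the film hasn't made contact. If that turns up, reseat the cap on a flat area free of folds and check the laser focus before raising the power or duration a little.

Note your current power, duration and spot diameter, and save a picture of a good ring for comparison. Keep firing a test pulse on bare glass whenever you change or move the cap, since the gap varies slightly with each placement.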